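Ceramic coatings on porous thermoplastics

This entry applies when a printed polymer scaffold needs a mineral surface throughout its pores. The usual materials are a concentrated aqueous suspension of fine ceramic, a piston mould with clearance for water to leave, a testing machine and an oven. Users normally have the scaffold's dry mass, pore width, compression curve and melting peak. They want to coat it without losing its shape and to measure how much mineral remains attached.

Scaffolds pressed to the same force can take up very different amounts of ceramic, depending on plunger speed. Slow strokes probably drain the suspension until it cannot flow, even into wide pores.

1. Choose a target force below yield, because higher loads deform the scaffold.
2. Add the suspension and press at 100–200 mm/min directly to that force, then stop. This step matters most, since routine testing speeds of 1–5 mm/min leave little coating.
3. Rehearse the stroke on a spare before pressing real samples. Correct overshoot with a lower stop trigger so that filling stays fast.
4. Heat slightly above the melting peak, leaving the packed powder to support the struts. For PLA melting at 150 °C, use 155 °C for 45 minutes, as longer heating narrows the pores.
5. Cool, sonicate in water for 30 minutes and dry, so that loose powder is not counted.
6. Divide mass gained by final mass, and examine a section, because weight alone cannot confirm interior coating.
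7. For a new suspension, pore size or clearance, vary only speed and work where uptake levels off. The recommended range has preliminary support in one system and may not suit sealed moulds or dilute suspensions.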